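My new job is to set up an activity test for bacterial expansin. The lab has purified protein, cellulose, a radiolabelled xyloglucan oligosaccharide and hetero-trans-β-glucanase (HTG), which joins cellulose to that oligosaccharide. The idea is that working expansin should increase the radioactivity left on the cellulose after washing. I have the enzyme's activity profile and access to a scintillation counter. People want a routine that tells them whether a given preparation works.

My first instinct is to use HTG's optimum, pH 5.5. But the quantity I need is the gain from expansin, and at that pH the gain is insignificant. It is greatest at pH 4.5 and moderate at pH 6 and 6.8. Nobody knows why it dips, and expansin's broad pH range would not have warned me.

So I will start at 4.5 and confirm it by running fresh expansin against buffer at all four values. With inactive-HTG blanks subtracted, R is counts with expansin divided by counts with buffer. I want the highest repeatable R whose counts stand well clear of background.

I also need bovine serum albumin (BSA) everywhere. HTG seems to become immobilised on cellulose without it, so any protein might pass for expansin. The true effect tolerates a large excess of BSA.

Each condition gets three tubes, handled as follows.

1. I moisten 20 mg of washed, alkali-treated filter paper with 20 µl of phosphate-buffered saline, alone or carrying 400–800 ng of expansin.
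2. I add 10 µl of HTG mix with 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Since phosphate alters the pH, I first tune the succinate in a larger mock mixture.
3. I leave the sealed tubes for 24 hours at 22°C, within HTG's linear range, and stop them with 30% formic acid.
4. I strip loose label with 6 M NaOH for 12 hours at 20°C and an hour at 100°C, using resistant vessels and a face shield. After an overnight wash in running water, I count the paper.

I will trust stimulation that increases with dose, withstands more BSA and disappears with soluble xyloglucan, provided expansin alone gives background. Comparisons between preparations need a parallel reference curve. The evidence covers only EXLX1 with one enzyme in vitro, so any new pair gets its own scan.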